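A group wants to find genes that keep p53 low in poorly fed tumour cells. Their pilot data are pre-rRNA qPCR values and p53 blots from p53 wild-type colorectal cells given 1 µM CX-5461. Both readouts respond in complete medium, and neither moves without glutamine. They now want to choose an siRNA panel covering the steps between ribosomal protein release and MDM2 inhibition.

First establish an effective dose without glutamine. The reason follows from how the signal arises. Inhibiting polymerase I depletes pre-rRNA, leaving uL5 and uL18 unassembled and free to inhibit MDM2. A downstream block therefore predicts falling pre-rRNA with flat p53. Here pre-rRNA never fell, so p53 can stay flat even though uL5/uL18 synthesis continues. The panel would probe an untriggered pathway.

Compare vehicle, 1 and 10 µM for 8 hours, dividing each readout by its own medium's vehicle. About 10 µM can restore both responses. Screen downstream genes only if pre-rRNA falls while p53 stays low.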